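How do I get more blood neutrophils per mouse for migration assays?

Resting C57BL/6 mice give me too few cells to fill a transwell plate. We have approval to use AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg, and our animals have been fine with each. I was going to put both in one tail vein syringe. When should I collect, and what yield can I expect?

Change the injection plan first. At those doses, simultaneous AMD3100 and intravenous CXCL1 can kill mice rapidly, even wild-type ones. Pairing them makes sense, since AMD3100 weakens CXCR4-dependent marrow retention and CXCL1 drives egress through CXCR2, but tolerating each does not establish that a mouse will tolerate both at once. The same doses have been tolerated when staggered.

1. Prepare separate syringes. Give AMD3100, wait 20 minutes, and then inject CXCL1 intravenously. Do not give them back to back. Shorter gaps and the reverse order have no established safety.
2. Try this in a few mice by your intended routes, with humane endpoints agreed beforehand. Watch continuously after CXCL1. If you see distress, stop and reconsider dose, route and interval.
3. Include single-agent and control animals, using vehicle so that all get two injections on the same schedule. Call the second injection time zero.
4. Take small samples before dosing and at one, two and three hours. Use the peak for later harvests.
5. Divide each absolute neutrophil count by that animal's baseline. Report the counts too, because low baselines inflate ratios.
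6. Begin with combination samples diluted about twofold more than single-agent samples. Confirm that combination mice stay well and exceed both single-agent groups.

Expect around 8 times baseline from either drug and 10 to 14 times from the staggered pair. That is roughly additive, so the second drug will at most about double your harvest. Since you only need cells, you could also consider KRH3955 at 2.5 mg/kg intravenously, which mobilizes without CXCL1.

The evidence for lethality is thin and comes mainly from irradiated, marrow-reconstituted males. The mechanism is unknown and other labs' results are mixed, so it may not apply to your colony. Waiting costs little, though, and your pilot will check the staggered schedule in your hands.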